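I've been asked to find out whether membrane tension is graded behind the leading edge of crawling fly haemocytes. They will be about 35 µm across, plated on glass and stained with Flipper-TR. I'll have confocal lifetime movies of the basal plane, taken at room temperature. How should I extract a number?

My measurement starts where two surfaces meet, and whatever an image can't resolve gets pooled. Stray cells lying on an epithelial sheet are scored as members in flattened images, inflating apparent reporter delivery to the sheet.

My sheet is the adhered membrane, with free membrane just above it at the outline. In other cells on glass, free membrane reads about 0.25 ns higher, which is probably why even retracting edges have a high-lifetime rim of 1–2 µm. I suspect haemocytes do too, so edge minus centre could invent a gradient.

I want the long, roughly linear decline behind that rim. I'll bin lifetime every 0.5 µm inward, take the rim width from where the rear profile flattens, and fit the front from there to 10 µm. The same fit at the rear should be nearly flat.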